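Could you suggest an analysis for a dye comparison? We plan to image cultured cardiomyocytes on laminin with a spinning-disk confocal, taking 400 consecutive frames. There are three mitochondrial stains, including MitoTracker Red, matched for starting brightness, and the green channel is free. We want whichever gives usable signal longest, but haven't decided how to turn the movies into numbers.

Your comparison relies on light standing for a particular structure throughout a long exposure. Any label that survives leaving home can earn credit for its source from somewhere else. In plant roots, some of a fluorescent reporter can slip into adjoining cells, which then appear to express a gene that may be silent there.

Likewise, light-damaged mitochondria can lose dye to the endoplasmic reticulum (ER), where it keeps fluorescing. Whole-cell intensity then exaggerates useful signal, sometimes even climbs, and may put a leaky stain first. With your cells and microscope this is only a suspicion, so use a green ER marker and line profiles to test it.

For the numbers, threshold the mitochondria afresh in each frame, using one rule for all stains, and inspect early, middle and late masks for stray ER. Plot background-subtracted mitochondrial and whole-cell intensities together, relative to their starting values. Record off-target fluorescence and swelling as separate scores, and rank the stains by frames to 20% loss within mitochondria.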